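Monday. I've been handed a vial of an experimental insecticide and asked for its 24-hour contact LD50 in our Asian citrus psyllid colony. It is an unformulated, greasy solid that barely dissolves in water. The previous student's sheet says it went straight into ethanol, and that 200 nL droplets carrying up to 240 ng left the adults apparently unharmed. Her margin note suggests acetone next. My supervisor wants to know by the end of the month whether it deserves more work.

Her sheet tells me that the compound dissolved, but I can't tell whether it got into the psyllids. There was no surfactant in those droplets. For a lipophilic compound, that omission can hide a tenfold or greater difference in potency, enough to make a whole dose range look blank. Acetone and bigger doses can wait until I've tried 0.01% Tween-80.

I'll make 1% Tween by taking 100 µL up to 10 mL in absolute ethanol, then dilute it a hundredfold with more ethanol. That becomes the vehicle for the top solution, every dilution and the control. Diluting with plain ethanol would lower the surfactant along with the dose.

Keeping her top dose, I need 240 ng divided by 200 nL, or 1.2 mg/mL. Threefold steps give roughly 240, 80, 27, 9 and 3 ng. I'll pilot those and shift the range to bracket half kill.

For the main run, I'll chill the adults and put 200 nL on each abdomen, using around ten per dose in each of three cohorts. I also want matching doses without Tween, with their own ethanol control, on the same days. The evidence behind this approach covers very little chemistry, so I need to see whether it applies to this vial. Better spreading and uptake on wax is the likely explanation, though that is unmeasured, and 0.01% may not be optimal.

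At 24 hours I'll count the dead. If a vehicle control reaches 10% mortality, I'll find the cause and repeat. Otherwise I'll calculate (T − C)/(1 − C) from the treated and matching control proportions dead, then fit the curve.

A response only with Tween would mean her negative reflected formulation. Two blank series would send me on to other solvents or adjuvants, more compound, synergists or injection. Any LD50 I give my supervisor will carry its confidence interval and the exact vehicle.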